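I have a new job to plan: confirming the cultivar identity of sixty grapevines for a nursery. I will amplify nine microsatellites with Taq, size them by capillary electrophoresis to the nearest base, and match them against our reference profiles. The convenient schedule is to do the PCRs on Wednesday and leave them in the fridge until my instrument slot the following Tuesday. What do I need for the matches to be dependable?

The six-day wait needs the most thought. Refrigerated product looks safe, yet in the Y43CS Y-STR kit a peak about one base longer than the allele builds up at 4°C, reaching roughly a quarter of its height within a week at the worst loci. At room temperature it takes over entirely within days. I can't say from a human kit whether my grape markers will do the same, but a shift like that could make me reject a correctly labeled vine. Looking for doublets would miss complete conversion, and reheating before injection would not undo it.

Freezing at −20°C straight after cycling prevents the shift for at least a week, which covers my wait. EDTA to about 3 mM final would also prevent it.

Before I ever rely on the fridge, I'll run one reference vine immediately after PCR, then rerun untreated and frozen aliquots after the longest, warmest wait I expect. If neither changes, that storage is adequate on this score. If only the untreated one gains a longer peak, freezing becomes permanent.

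Wednesday's plates will go directly from the cycler to the freezer.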